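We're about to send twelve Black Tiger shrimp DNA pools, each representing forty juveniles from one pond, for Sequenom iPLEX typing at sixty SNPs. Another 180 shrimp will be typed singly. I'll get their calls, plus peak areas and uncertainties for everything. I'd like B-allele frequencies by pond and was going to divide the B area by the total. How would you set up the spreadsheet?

Raw ratios carry avoidable scatter, so give every sample two new columns: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can tighten your homozygotes substantially, with heterozygotes almost unchanged.

Drop rows where x + y is below 3, zero remaining negatives, and calculate p = atan2(y, x)/(π/2) in radians. Excel reverses those arguments.

Average p by genotype for each SNP. You need all three means, because homozygotes can remain far inside the endpoints, beyond a heterozygote correction's reach. Interpolate each pond through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping outside that range.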